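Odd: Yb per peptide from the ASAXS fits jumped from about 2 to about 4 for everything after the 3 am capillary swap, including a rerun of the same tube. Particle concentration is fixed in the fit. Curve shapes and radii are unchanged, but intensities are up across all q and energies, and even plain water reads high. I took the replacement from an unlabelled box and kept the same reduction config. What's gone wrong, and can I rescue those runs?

The replacement is almost certainly wider, so the old thickness in your config inflates the absolute intensity. With concentration fixed, the fit turns that into extra Yb. The runs should be recoverable.

1. Divide the new water level by the old at each energy, ideally after subtracting the respective empty capillaries. A constant ratio gives your thickness correction.
2. Multiply the configured thickness by that ratio and reduce again, using backgrounds from the new capillary because its walls may differ too. Water should give about 0.0163 cm⁻¹ at room temperature.
3. Refit the repeated tube, which should return to about 2. Don't simply halve the Yb values, since they don't scale linearly with intensity.

If the water data are inadequate, scale using the repeated sample. Keep the capillary so you can measure its bore and empty scattering.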